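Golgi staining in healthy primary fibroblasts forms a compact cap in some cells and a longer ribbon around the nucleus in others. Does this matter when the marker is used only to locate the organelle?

No, that's normal variation, and either shape locates the Golgi perfectly well. Primary fibroblasts differ in how spread they are, whether they're migrating and where they are in the cell cycle. The Golgi often forms a compact cap in polarised cells and extends further around the nucleus in others.

Carry on with your current staining, and include both shapes in your analysis. If you're asking whether another protein is at the Golgi, draw a mask from the marker channel in each cell rather than using a fixed circle beside the nucleus. Mean intensity within that mask, relative to the rest of the cell after background subtraction, is less affected by Golgi size than total signal is. A short z-stack helps when a single plane misses part of the ribbon.

Seed the lines you're comparing at similar density and passage, and leave out mitotic cells, whose Golgi normally disperses. Shape would only deserve a closer look if one line or treatment consistently shifted it, or if many interphase cells showed scattered fragments.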